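Dear student,

One oxygen atom can move from nitrogen to the neighboring carbon while a quinoline N-oxide sits in a protein crystal. The X-ray beam is probably responsible. The stock is pure and the model looks respectable, yet whoever builds the compound on the bottle gets its hydrogen bonds wrong.

PCR can mislead without any such rearrangement. Amplify long and short splice forms together, and their strands pair into looped hybrids, whose slow bands look like additional transcripts. The mechanisms differ, but both procedures can manufacture something that we then take for something else. That brings me to your proposal.

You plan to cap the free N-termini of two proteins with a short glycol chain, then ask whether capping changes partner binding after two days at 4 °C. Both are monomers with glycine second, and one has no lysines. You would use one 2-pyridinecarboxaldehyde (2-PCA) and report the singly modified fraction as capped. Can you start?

Your label's position comes from the reagent's reputation, much as the crystallographer's model comes from the bottle. Your mass peak, like a gel band, cannot identify its contents. If some chains sit elsewhere, you will overestimate capping and might declare the terminus irrelevant while it remains free.

2-PCAs can make enduring adducts away from the N-terminus even without lysine, although their frequency is unknown. Retention also depends on the particular protein and reagent: two cold days may cost nothing or more than half the label.

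Please first compare different 2-PCAs, a triazolecarbaldehyde and an oxazoline on both proteins. Dialyze for 24 hours, and wherever multiple labels endure, map the singly modified material by tandem mass spectrometry or drop that reagent. Keep dialyzing to day two, and choose for each protein by the true terminal capping left then.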